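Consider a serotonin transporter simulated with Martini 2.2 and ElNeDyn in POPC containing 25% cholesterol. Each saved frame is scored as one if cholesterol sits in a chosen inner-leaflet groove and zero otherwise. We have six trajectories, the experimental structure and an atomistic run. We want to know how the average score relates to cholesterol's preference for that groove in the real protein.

Each score depends on the groove's shape in that frame. The network fixes the backbone fold, but a bulky side chain can still turn from core to membrane. If a fraction f of frames retains the native orientation, averaging gives

p = f·p_native + (1 − f)·p_flipped.

For an artificial flip, the error is therefore (1 − f)(p_flipped − p_native). It can have either sign, replicas can share it, and backbone RMSD cannot reveal it.

To estimate these terms, classify frames by x, the distance from each bulky lining residue's outermost bead to a core backbone bead, against the mapped experimental value x₀. A persistent flip counts as artificial if experiment and atomistic simulation consistently place the residue inward.

If it changes occupancy, or native frames are too scarce to tell, drive f toward one. Restart inward and apply V = ½k(x − x₀)² to that residue throughout equilibration and production. A harmonic well has variance RT/k, so matching the atomistic standard deviation σ suggests k ≈ RT/σ². Confirm that x matches the reference, and report both occupancies, since the artifact's prevalence is unknown.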